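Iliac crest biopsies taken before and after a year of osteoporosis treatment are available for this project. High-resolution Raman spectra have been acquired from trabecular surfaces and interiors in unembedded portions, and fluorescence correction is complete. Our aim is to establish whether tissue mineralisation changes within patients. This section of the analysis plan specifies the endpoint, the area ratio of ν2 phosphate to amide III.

Bone spectra arise from mineral and collagen-rich matrix sharing the illuminated volume. Consequently, the ν2 envelope carries an organic shoulder around 393 cm⁻¹. Plain integration would overstate mineralisation, especially at young surfaces, whereas a baseline drawn from the shoulder would remove mineral signal. We will therefore separate the two as follows.

1. Where necessary, we will subtract a straight background joining 370–378 and 495–505 cm⁻¹.
2. The pooled mean spectrum will be decomposed over 375–500 cm⁻¹ into five non-negative Gaussians. The organic centre must stay within 388–397 cm⁻¹. Phosphate centres will begin at 420, 430, 450 and 460 cm⁻¹, with widths too restricted to cover the shoulder.
3. Individual spectra will be refitted with positions and widths kept near the pooled solution.
4. The numerator will include only the four phosphate areas, computed as 1.0645 × height × full width at half maximum and added together.

Because this approach has not been calibrated against independent mineral content, the endpoint will be treated as relative. We will inspect residuals at 380–410 cm⁻¹ and verify that altered starting values leave the sum stable.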